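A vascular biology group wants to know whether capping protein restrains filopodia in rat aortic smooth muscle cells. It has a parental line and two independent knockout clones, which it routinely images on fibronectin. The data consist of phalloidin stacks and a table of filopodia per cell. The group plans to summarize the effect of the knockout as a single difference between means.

Start with what produces a count. A filopodium appears when a cell has the machinery to build it and conditions let it push outward. The mean count N therefore depends on both genotype and surface s, and the measured effect is

D(s) = N(knockout, s) − N(parental, s).

If the surface added the same amount to both counts, it would cancel. However, the knockout can itself strengthen adhesion. Mouse fibroblasts without capping protein build extra stress fibers and focal adhesions on fibronectin, and show numerous filopodia on less adhesive surfaces. Thus D(fibronectin) can be zero while D(glass) is positive. Revealing this requires a second subtraction:

M = D(weak surface) − D(fibronectin).

Obtain the terms as follows.

1. Prepare bare glass, poly-L-lysine (try 0.01% for 30 minutes, then rinse with water) and fibronectin (20 µg/mL for one hour).
2. Seed all three lines sparsely on each, since the parental term also depends on s.
3. Hold serum constant, because deposited matrix changes s. Pilot 3, 6 and 18 hours, and use the first time with all lines attached and parental spreading stable.
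4. Fix gently in prewarmed 4% paraformaldehyde for 20 minutes so that loose cells remain in the sample.
5. Stain for vinculin and with phalloidin. Collect unsaturated confocal stacks and project them to include raised filopodia.
6. Record number per cell and length from edge to tip, then calculate D and M for each clone.
7. Film cells on the weak surfaces, because retraction fibers would inflate N.

Positive D on a weak surface together with positive M indicates an effect that fibronectin suppresses. Enlarged adhesions on fibronectin support that reading. The expected size of M is unknown, and masking in smooth muscle needs this direct test, so report each D with its surface.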